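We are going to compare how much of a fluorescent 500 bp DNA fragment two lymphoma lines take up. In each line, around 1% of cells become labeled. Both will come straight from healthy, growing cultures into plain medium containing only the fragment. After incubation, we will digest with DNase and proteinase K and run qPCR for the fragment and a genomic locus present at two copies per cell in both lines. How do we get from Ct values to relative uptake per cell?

Begin with what reaches the tube. Suppose a sample contains N cells, of which a fraction f take up DNA, each retaining an average of m fragment copies after digestion.

1. The extract contains P = N × f × m fragment copies.
2. It also contains G = 2N copies of the reference locus.
3. Dividing cancels the cell number, so P/G = f × m / 2. The ratio is proportional to the mean amount retained per cell across the whole culture.
4. With both assays doubling their product each cycle, starting copy number is proportional to 2^(−Ct). P/G is therefore proportional to 2^(−ΔCt), where ΔCt = Ct(fragment) − Ct(reference).
5. The proportionality constant cancels between lines, giving A/B = 2^[−(ΔCt of A − ΔCt of B)].

A small f makes this ratio hard to interpret when endocytosis inhibitors are used to identify a route. Some of those drugs raise the pooled signal, and their contribution can conceal inhibition in the few cells that normally take up DNA. Here, both lines go from healthy cultures into medium containing only the fragment. There is no drug-induced term to add to P, and the ordinary calculation answers the question.

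For each line, incubate 500,000 cells with 0.1 μg fragment in 500 μl additive-free medium for 30 minutes in the dark at room temperature, then wash. Digest at 37°C for 10 minutes with 10 μg/ml DNase and 10 mM MgCl2, and wash twice. Follow with 20 μg/ml proteinase K for 30 minutes at 37°C and two more washes. Extract the DNA and amplify both targets.

Calculate ΔCt for each independent culture, average within each line, and apply step 5. Report the result as the fold difference in mean retained DNA per cell.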